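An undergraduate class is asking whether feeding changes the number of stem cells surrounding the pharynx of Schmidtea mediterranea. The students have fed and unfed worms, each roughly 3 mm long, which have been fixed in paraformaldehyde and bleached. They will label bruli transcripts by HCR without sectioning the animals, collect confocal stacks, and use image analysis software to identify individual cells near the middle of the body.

Which pretreatment should they choose?

They should use DEEP-Clear S1 for 30 minutes at 37°C, despite prior bleaching. It markedly boosts deep labeling and each cell's brightness. Proteinase K mostly helps penetration and is redundant with S1. Evidence is limited, so they should inspect single deep planes.

How warm should the probe washes be?

Room temperature yields roughly triple the signal of 37°C. Irradiated and no-probe worms reveal any lost specificity.

Which mountant would ruin the experiment?

Scale S4 extinguishes HCR fluorescence. ProLong Glass or 80% glycerol preserves it.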